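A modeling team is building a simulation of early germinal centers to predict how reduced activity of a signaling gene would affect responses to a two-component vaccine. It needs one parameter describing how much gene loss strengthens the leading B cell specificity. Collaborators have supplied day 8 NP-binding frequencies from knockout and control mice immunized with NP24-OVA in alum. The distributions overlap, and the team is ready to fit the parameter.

Let N and O be the NP-binding and OVA-binding frequencies. Define R as the normally dominant frequency divided by the other. The leader's share of the pair is then p = R/(1 + R). Suppose gene loss multiplies R by k, the desired parameter. For modest effects,

Δp ≈ p(1 − p) ln k.

Dense hapten gives NP cells enough avidity to push p close to 1. The factor p(1 − p) then approaches zero, so very different values of k fit the supplied data. Adding an OVA stain alone helps little, because O lies near background. Sensitivity returns when both populations are substantial, which requires fewer haptens.

Gene loss might also favor NP itself by a factor b. The knockout-to-control fold change in R is then F₁ = kb where NP leads and F₂ = k/b where OVA leads. Assuming both factors hold across conjugates, k = √(F₁F₂). Two conjugates with opposite leaders are therefore needed, and the procedure follows.

1. Add NP-OSu (100 mM, DMSO) to OVA (10 mg/mL, carbonate buffer, pH 8) at 1, 5 and 10 molar equivalents. Incubate overnight at room temperature, discard precipitate and dialyze against PBS.
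2. Seek loadings around 3 and 9, using (A430/4230)/(A280/30590).
3. Inject wild-type mice intraperitoneally with 100 µg, 1:1 in alum. Verify opposite leaders and measurable runners-up on day 8, then immunize both genotypes with each batch.
4. Measure N and O among live B220+ Fas+ GL7+ cells in paired tubes. Use NP-PE and tetramer freshly assembled from OVA bearing one biotin and streptavidin-PE (4.1:1 molar, two hours on ice).
5. Compute R per mouse, retaining N, O, their sum and germinal center size. Stronger dominance predicts that both fold changes exceed 1.
6. Check precursor frequencies, IgG1 against each target, and OVA epitope integrity by ELISA.

Experimental support is limited to one gene at day 8. The parameter may include competition before germinal center entry, so measure later time points before extrapolating.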